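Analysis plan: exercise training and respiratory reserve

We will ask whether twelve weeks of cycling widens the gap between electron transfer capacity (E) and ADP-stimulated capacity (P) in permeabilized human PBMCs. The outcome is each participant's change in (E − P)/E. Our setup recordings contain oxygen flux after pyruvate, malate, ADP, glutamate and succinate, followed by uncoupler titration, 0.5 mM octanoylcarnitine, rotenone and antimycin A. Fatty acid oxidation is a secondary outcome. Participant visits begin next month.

The usual choice for E is the uncoupled rate with every fuel present, but 0.5 mM octanoylcarnitine can lower that rate in PBMCs. Because the reserve is a small difference, even modest inhibition matters. If the true reserve is 0.1, losing a tenth of E erases it.

We will therefore take E from the uncoupled plateau before octanoylcarnitine in existing recordings, and omit the compound from future capacity runs. P will be the coupled rate on the same substrates. Antimycin-resistant flux will be subtracted from both before we calculate the reserve and its change. Any E clearly below P will prompt checks for inhibition, drift and incorrect uncoupler dosing.

A parallel, coupled chamber will receive ADP, 0.1 mM malate, octanoylcarnitine and cytochrome c, in that order. Fatty acid oxidation will be the flux after cytochrome c minus the low-malate flux.

The inhibition has no established size, so we will apply no fixed correction. We will estimate it in a pilot as 1 − (flux after/flux before), using antimycin-corrected readings near the injection and a vehicle control.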